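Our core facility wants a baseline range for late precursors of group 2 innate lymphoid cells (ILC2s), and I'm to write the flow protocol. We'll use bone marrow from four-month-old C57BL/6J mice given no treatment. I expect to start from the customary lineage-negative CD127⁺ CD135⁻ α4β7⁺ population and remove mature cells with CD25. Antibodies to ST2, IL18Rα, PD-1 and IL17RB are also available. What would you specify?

Specify a count that records α4β7 but does not require it. At rest, adult C57BL/6J marrow contains late ILC2 precursors that stain weakly for α4β7, and the customary gate would build an undercount into your baseline.

Define them as live, single, lineage-negative cells that are CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺. Have ST2 do the ILC2 exclusion, because around 5% of ST2⁺ ILC2s there escape a CD25 exclusion.

Anyone wanting the α4β7 gate should first show, in a few mice, that adding it barely lowers the count. They will need controls omitting each antibody in turn, and bright α4β7 staining on the PD-1⁺ IL17RB⁻ uncommitted progenitors to show that the reagent works.

*Does anyone know why the precursors are so dim?*

The likely account is that uncommitted progenitors turn α4β7 down as they gain IL17RB on the way to becoming ILC2s. That order is an inference, and I can't give you a settled mechanism. The weak staining is directly observed, so write the protocol without the gate.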